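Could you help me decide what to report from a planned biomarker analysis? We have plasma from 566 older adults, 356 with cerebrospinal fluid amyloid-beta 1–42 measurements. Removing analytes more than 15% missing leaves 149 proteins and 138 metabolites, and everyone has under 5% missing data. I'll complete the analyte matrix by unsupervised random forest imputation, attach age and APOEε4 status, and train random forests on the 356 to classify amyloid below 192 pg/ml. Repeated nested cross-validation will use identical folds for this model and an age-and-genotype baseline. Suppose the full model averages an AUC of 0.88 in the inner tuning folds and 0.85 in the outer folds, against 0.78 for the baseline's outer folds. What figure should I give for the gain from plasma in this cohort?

I first need to work out which numbers can fairly be compared. The inner-fold AUC of 0.88 was used to choose the tuning settings, so it is liable to selection optimism. The outer folds assess the tuned model on people excluded from tuning, and because the baseline uses the same folds, 0.85 and 0.78 form a proper pair.

I do pause over imputing before splitting, since held-out participants help fill in the training data, and imputed values can reinforce correlations between analytes. Could that manufacture a gain of 0.07? It would have to carry substantial information about held-out amyloid status into the model. Yet the imputation never sees amyloid, age and genotype are attached afterwards, and more than 95% of each person's values are measured. The filled values mostly repeat information already present in other analytes. I would expect any bias to be roughly in the third decimal place, far too small to explain the difference. Imputing within each training fold would be tidier, but is unlikely to change the answer.

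I would report a gain of about 0.07 in AUC from adding plasma analytes to age and APOEε4 status, from 0.78 to 0.85, estimated by repeated nested cross-validation in the 356 participants with cerebrospinal fluid measurements. Give an interval for the paired difference that allows for the repeats sharing participants, and state that unsupervised imputation preceded cross-validation. This is an internally validated estimate for this cohort, and the 0.88 should play no part in calculating it.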